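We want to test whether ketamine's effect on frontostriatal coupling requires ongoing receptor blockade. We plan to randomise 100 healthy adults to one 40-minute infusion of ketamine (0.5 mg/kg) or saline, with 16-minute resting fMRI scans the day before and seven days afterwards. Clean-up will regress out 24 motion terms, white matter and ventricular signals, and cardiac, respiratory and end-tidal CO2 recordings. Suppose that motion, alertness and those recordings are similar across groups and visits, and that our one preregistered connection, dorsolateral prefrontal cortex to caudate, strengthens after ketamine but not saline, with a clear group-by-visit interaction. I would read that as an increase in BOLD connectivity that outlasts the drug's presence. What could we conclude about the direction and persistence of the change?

For this reading to hold, I need the change to be caused by ketamine, to be a real increase in BOLD coupling, and to be measured after the drug has gone.

Randomisation and the group-by-visit interaction deal with repeat scanning and the passage of time, and one preregistered connection leaves no room for picking a winner. Participants may guess their allocation, but the obvious routes from that to an artefact, namely motion, alertness and breathing, are similar across groups and visits.

Could the clean-up manufacture the direction? Global signal regression can shift correlations and distort group differences, but it isn't in this pipeline. The listed regressors target non-neural sources, and the matched motion and physiology give me no reason to expect them to act differently in one group at one visit. The connection also strengthens within the ketamine arm, so the interaction isn't merely a decline under saline.

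The drug's absence is inferred rather than measured, so I should check the arithmetic. With a half-life of about three hours, 168 hours is over fifty half-lives. Even allowing twelve hours for norketamine gives fourteen, leaving less than a ten-thousandth of its peak. Later metabolites may linger in traces, but they are much weaker NMDA receptor blockers, so those traces should be far below blocking concentrations.

Could the brain retain ketamine after plasma clears? It crosses the blood–brain barrier rapidly in both directions. It can be trapped inside closed NMDA channels, which might matter hours or a day later, but it escapes when they reopen. After a week of ordinary synaptic activity, with essentially no free drug to replace it, I expect negligible blockade.

That leaves the scope of the claim. A correlation doesn't tell me which region drives the other or whether synapses have strengthened, and one follow-up doesn't give the onset or total duration. The proposed reading claims none of these things.

Given those results, I would conclude that ketamine increases dorsolateral prefrontal–caudate BOLD connectivity in healthy adults, and that the increase is present at seven days, outlasting the drug. Blockade may have triggered the change, but on pharmacokinetic grounds its expression at that point does not require ongoing blockade. I would proceed as planned.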